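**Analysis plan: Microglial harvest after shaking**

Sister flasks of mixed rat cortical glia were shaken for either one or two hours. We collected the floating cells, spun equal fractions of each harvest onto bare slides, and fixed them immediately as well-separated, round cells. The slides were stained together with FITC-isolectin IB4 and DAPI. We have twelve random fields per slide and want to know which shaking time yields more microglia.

The standard analysis counts IB4-positive cells, and its weakness is that it can miss ramified microglia lying on astrocytes. Their faint signal blends into the background, so intact mixed cultures need Iba1 or CD11b for totals. These slides, however, hold freshly harvested, round cells on bare glass. There is neither a ramified population to lose nor an astrocyte sheet to hide it. We will therefore count with IB4 as usual.

We will code the slides, set intensity and size limits against a few hand-scored images, and apply those limits throughout. Each IB4-positive body containing a nucleus will count as one microglial cell.

For each slide, we will multiply mean cell density by the area of the deposit. Dividing that number by the fraction of the harvest loaded gives the yield per flask. Shaking times will be compared between sister flasks, with independent culture preparations serving as replicates. We will report the ratio of two-hour to one-hour yield with its confidence interval.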